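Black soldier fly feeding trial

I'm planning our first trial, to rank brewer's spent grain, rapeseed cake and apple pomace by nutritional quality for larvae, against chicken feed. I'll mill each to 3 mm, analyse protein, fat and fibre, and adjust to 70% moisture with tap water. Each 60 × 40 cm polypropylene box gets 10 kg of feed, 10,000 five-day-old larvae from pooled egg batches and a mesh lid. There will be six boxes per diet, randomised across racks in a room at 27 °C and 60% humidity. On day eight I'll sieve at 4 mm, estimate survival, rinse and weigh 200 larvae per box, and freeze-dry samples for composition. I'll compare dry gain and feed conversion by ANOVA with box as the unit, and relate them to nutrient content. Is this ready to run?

Suppose we get a tidy ranking with close agreement among boxes, but it does not reflect nutrition. We would be looking for something that tracks diet consistently, because randomising the racks would not remove it.

Food shortage is one candidate. Each larva gets 1 g of wet feed, or 0.3 g of dry matter, which is a reasonable ration for eight days. Pomace acidity and rapeseed glucosinolates could slow growth, but those are fairly counted as properties of the feed. Equal moisture will give different textures, although a bed roughly 4 to 5 cm deep limits the risk of poor aeration.

Heat is harder to dismiss. We control the room at 27 °C, but the larvae live inside 10 kg of fermenting material with 10,000 feeding animals. Rich feeds could run roughly 10 to 15 degrees above the room, while acidic, protein-poor pomace may stay much cooler. Moderate warming speeds growth, whereas temperatures around 40 °C and above can suppress feeding and dry the bed. We could therefore exaggerate or reverse differences between diets and then attribute them to protein or fat. The chicken feed control could look healthy throughout, and nothing measured at harvest would recover that temperature history.

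The sieve also acts differently across diets. Larvae on pomace may still be narrow enough to pass through 4 mm mesh on day eight. We would count them as dead and weigh only their larger siblings, understating survival and overstating individual gain. Sticky residues would make recovery more uneven still.

I would make two changes before the full trial. First, pilot each diet at full box size with temperature loggers in the feed, reducing feed and larvae proportionally or adding airflow until temperatures stay within a few degrees across diets. Second, estimate survival and weight from hand-sorted, weighed subsamples of unsieved material. I am fairly confident that both risks could bias the differences, though less sure that they would change the ranking.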